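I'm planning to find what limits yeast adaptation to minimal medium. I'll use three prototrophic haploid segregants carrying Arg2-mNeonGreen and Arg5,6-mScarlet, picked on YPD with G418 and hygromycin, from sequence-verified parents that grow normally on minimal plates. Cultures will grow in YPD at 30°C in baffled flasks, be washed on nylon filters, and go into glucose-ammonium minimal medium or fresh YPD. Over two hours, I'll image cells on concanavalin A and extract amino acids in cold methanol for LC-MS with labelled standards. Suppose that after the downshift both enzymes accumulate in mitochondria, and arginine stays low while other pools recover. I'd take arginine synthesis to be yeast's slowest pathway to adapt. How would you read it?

Let's separate what the two measurements tell us. Mitochondrial fluorescence shows that tagged protein has been made and imported, whether or not it works. The arginine pool reflects supply minus consumption. If normal yeast restored arginine promptly but our strains made it poorly, we would see low arginine, continued induction and accumulating enzyme, which is exactly the proposed result.

Could handling produce that pattern? Washing can leak amino acids, but the fresh YPD cultures get the same wash, and the other pools recover. Labelled standards cover ion suppression. Slow fluorophore maturation could delay the images, but would not lower arginine. Drawing down vacuolar stores could keep total arginine low after cytosolic supply has recovered, so our claim should concern the pool rather than the rate of synthesis.

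The tags are harder to dismiss. Arg2 depends on association with the acetylglutamate kinase made from Arg5,6, so we have modified both genes behind one enzyme complex. The Arg5,6 precursor is cleaved, and a C-terminal tag should end up on the reductase, which lessens the worry without removing it. Two individually tolerable defects could still combine to restrict flux. Assuming each parent carries one tag, their growth on minimal plates never tested that combination. The segregants were picked on YPD, which supplies arginine, and all three would share the defect. Even normal colonies on minimal plates could conceal a two-hour lag.

I would therefore read this as slow arginine recovery in the double-tagged strains, with a real risk that tagging caused it. I am unsure whether the tags do harm, but confident that this design cannot tell. We should add an untagged prototrophic sibling to the same downshift, following growth and amino acid pools. If it lags equally, arginine is probably the slowest measured pool to recover in this background, making its synthesis a good candidate for the limiting step.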